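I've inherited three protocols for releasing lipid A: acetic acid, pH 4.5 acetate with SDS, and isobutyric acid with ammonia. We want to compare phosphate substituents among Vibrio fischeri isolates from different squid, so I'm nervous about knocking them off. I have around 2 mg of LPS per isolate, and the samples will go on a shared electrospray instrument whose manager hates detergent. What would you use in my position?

I'd use 1% acetic acid without detergent. It suits 2 mg samples, gives electrospray-friendly material and usually preserves ordinary phosphates and most phosphoethanolamine. Pyrophosphates, aminoarabinose and the anomeric phosphate are more vulnerable, so keep the heating short.

1. Run a pilot on your most plentiful LPS, heating 0.1 to 0.2 mg portions for 30, 60 and 90 minutes. Choose the shortest time that gives a good spectrum and removes the intact LPS bands on a silver-stained gel. Check a little of every isolate this way, since an occasional strain resists cleavage and may release an unrepresentative fraction.
2. Suspend 0.5 mg of each isolate's LPS in 0.45 mL of 1% acetic acid and heat at 100°C in glass with a PTFE-lined cap.
3. Cool on ice, add 0.5 mL each of chloroform and methanol, mix and spin.
4. Collect the lower phase, re-extract with fresh lower phase, and wash the pooled extracts with fresh upper phase.
5. Dry under nitrogen and run in chloroform and methanol in negative mode, with gentle source settings, since the source can also strip phosphate.

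Process the isolates together, with one in duplicate, so you can judge preparation variability.

If release is poor or substituents disappear during the pilot, try pH 4.5 acetate without SDS, sonicating first. Adding SDS improves release, but requires acidified ethanol washes and your manager's agreement. If just one isolate resists, increase its time, then acid, stepwise. Confirm its spectrum by a second hydrolysis method, and treat an easily cleaved isolate equally harshly to reveal acid damage. Isobutyric acid with ammonia is most useful for screening whole cells.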